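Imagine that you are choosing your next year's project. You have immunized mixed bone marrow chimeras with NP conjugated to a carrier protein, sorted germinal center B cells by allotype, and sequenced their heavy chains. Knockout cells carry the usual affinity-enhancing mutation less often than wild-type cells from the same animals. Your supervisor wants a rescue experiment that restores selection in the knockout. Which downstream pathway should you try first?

Before choosing, establish that there is something to rescue. Those wild-type cells have spent weeks competing with the knockout. If they lost access to help, perhaps only their best binders survived. Their mutation frequency would rise, and a normally selected knockout would look defective. That mechanism is unproven, and the evidence for shifting partners rests on one receptor, so test it in your mice.

Build an equally large, parallel set of chimeras with wild-type littermate marrow replacing the knockout. Keep the reference marrow, allotypes, ratio, dose and immunization identical. Plot mutation frequency for all four populations, and check that the two in control animals agree.

Now ask two questions, with confidence intervals, counting mice as replicates and experiments as blocks. Is the knockout below the littermate? Is the knockout's partner above the littermate's partner? Merely subtracting the control gap lumps those answers together.

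If the knockout fell, a rescue makes sense. If its partner mainly rose, you could spend a year repairing a defect that barely exists, and you should study the competition instead.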